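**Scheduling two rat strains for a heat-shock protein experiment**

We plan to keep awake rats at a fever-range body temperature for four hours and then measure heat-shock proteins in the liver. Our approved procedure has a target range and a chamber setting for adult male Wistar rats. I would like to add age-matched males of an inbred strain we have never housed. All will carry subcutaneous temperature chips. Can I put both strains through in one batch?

Find out first whether the same air gives them the same body temperature. In mice, the gap can be large: young adult C58/J males reach 39.5 °C with the chamber at 33.5 °C, while C57BL/6J males need 38.5 °C. Rat strains could well differ too, though you will have to measure by how much and should not borrow the mouse settings. If your new strain got hotter, extra heat-shock protein might simply reflect a larger heat dose.

A resting reading will not answer the question. C58/J mice are the cooler of those two strains before heating, yet they need the lower setting.

1. Agree a removal temperature with your veterinarian and make sure your approval covers a small pilot.
2. Implant the chips at least three days beforehand.
3. Put two or three of the new rats in the chamber alongside Wistars, starting about 5 °C below your established setting.
4. Read every animal more often than once every 20 minutes while finding the setting. Take out any that reaches the limit or appears distressed.

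Then let the readings choose your next step.

- If the new rats settle within the target while the Wistars stay below it, keep that lower setting as their candidate.
- If they are heading above the target, stop, let them recover and try cooler air another day.
- If they level off below it, raise the chamber in small steps, waiting for a plateau each time. They may turn out to need the Wistar setting after all.

Confirm that the candidate setting keeps every rat in range for a complete four-hour session, and cool the chamber gradually afterwards. Report air and body temperatures for each strain, since matching one can mean differing in the other.

Run a single batch if one setting passes that check for both strains. Otherwise, schedule separate sessions at their own confirmed settings.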